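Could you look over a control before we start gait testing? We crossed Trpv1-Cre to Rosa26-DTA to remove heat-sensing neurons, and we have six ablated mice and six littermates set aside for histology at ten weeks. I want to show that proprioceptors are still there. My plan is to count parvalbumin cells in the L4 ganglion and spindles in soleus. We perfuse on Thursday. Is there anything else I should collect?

Yes, take T6-T9 ganglia, erector spinae, and thoracic and lumbar cord. Some proprioceptors express Trpv1 before birth, so your cross can kill them. They supply back muscles, which means soleus could look perfect despite their loss. Back-type cells are only about a tenth of L3-L4 proprioceptors, so losing half would lower that count by about 5%, compared with about 30% at mid-thoracic levels.

Make three comparisons with littermates.

1. Count parvalbumin/Runx3 double-positive neurons per ganglion, keeping thoracic and lumbar results separate.
2. Stain erector spinae and soleus for VGLUT1 and neurofilament. Record absolute numbers of innervated spindles and tendon organs in matched regions.
3. Stain cord for VGLUT1 and ChAT. Count boutons on motor neuron somata and proximal dendrites, scoring the median column (back) apart from the lateral column (limb).

Fewer thoracic neurons, back muscle endings and median column boutons, with normal limb values, would indicate selective loss. How many cells this cross kills is not established, so get these counts before calling proprioceptors spared.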